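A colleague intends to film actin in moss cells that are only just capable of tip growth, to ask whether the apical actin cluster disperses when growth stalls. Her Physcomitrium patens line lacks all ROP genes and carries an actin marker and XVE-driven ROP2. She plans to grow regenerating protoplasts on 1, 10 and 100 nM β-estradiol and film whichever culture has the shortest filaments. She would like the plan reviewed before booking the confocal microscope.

The cells she wants may appear on none of these plates. ROP2 can support occasional tip growth at 0.2 nM and almost normal growth by 0.9 nM. Her shortest filaments might instead have too much ROP, since an excess of about thirtyfold also hampers growth.

She should first compare cell shape and length at 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM, with solvent-treated and 1 µM-treated wild type alongside. Appearance is the guide at low doses, where transcripts can be barely detectable. At the upper two, she should also measure transgene RNA relative to all wild-type ROP transcripts combined.

If the low plates differ, finer steps around the onset of tip growth are the first thing to try. If 1 µM adds RNA or rescue, as happens in lines needing strong induction, she should fill in the range from 1 nM upward. If stunting accompanies a large ROP excess, she should exclude that dose.

She should book the microscope once she has found the lowest dose that produces growing tips.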